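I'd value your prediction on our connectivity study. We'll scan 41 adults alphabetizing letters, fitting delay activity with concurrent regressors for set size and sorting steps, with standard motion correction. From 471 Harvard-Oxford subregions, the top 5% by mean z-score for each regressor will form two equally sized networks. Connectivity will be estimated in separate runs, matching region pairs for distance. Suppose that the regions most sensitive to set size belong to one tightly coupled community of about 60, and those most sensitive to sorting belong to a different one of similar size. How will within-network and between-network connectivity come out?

My readout responds to shared BOLD fluctuations between regions, so I need to ask what besides community membership could make them covary. Proximity, head motion and breathing all can. Distance matching handles much of the local correlation and the distance-dependent part of motion, while global fluctuations tend to lift within-network and between-network values together. To erase the contrast between two tightly coupled communities, the remaining artefact would have to be large and selective, and I see no reason to expect that. Using separate runs also keeps selection noise out of the connectivity estimates. If both sets came from one community, I'd expect similar within and between values at matched distances.

Could the 5% cutoff manufacture the separation? It selects about 24 of 471 regions per network, which fits comfortably inside a community of 60. A more liberal threshold might add shared or weakly responsive regions and dilute the contrast, particularly beyond about 13%, where each selection outgrows its community. But the cutoff acts on task sensitivity and cannot create coupling in independent data. It only limits my claim to the most sensitive regions, without showing that no region responds to both demands. Noisy rankings could admit a few outsiders, but they would need to replace much of each set to remove the effect.

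I expect connectivity within both the set-size network and the sorting network to be clearly higher than connectivity between them, including after distance matching. Between-network connectivity may well remain positive, and the two within-network values need not be equal.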